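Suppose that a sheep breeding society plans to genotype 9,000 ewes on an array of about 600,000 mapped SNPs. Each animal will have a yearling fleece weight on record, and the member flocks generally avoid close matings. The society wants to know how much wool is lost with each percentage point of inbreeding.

**Which inbreeding measure should come first?**

Start with F_ROH, the genome fraction in homozygous runs exceeding 1.5 Mb.

**Why not the simpler per-SNP measure, F_UNI?**

On human arrays, its slope shrinks to about var(F_ROH)/var(F_UNI) times the F_ROH slope, falling furthest short in outbred groups. Findings vary between labs, however, and the advantage is unproven in sheep.

**How should the society proceed?**

Validate run calling on this array, then regress fleece weight on the measures singly and jointly. Look for that ratio, with F_UNI contributing little jointly. Unless the ewes' data clearly disagree, report the F_ROH slope divided by 100.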